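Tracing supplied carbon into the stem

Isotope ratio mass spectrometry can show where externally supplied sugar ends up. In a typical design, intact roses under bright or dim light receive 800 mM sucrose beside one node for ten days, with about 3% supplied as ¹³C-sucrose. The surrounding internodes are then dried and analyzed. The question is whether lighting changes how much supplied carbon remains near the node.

A cotton wick through the stem is what most workers reach for first. It is unsuitable here because sugar at or above 300 mM can solidify as crystals on the thread, even with precautions against drying. Low enrichment could then reflect label stranded outside the plant.

Retain the concentration and feed through the rachis, the axis of the compound leaf at that node. Mount a filled 1.5 mL tube alongside, remove every leaflet except the basal pair, and immerse the fresh cut without delay. Add solution whenever necessary to cover the tip. At one week, cut back 0.5 cm and immerse it again immediately.

Analyze the bud-bearing internode and its two neighbors, converting each ¹³C:¹²C ratio R to δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Use water-fed baselines under each light level. Stem enrichment does not establish import into buds, which must be sampled separately.

Delivery at this strength and duration needs checking, and light may itself alter uptake. Weigh tubes against evaporation blanks in both environments, and recut early wherever uptake stalls.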